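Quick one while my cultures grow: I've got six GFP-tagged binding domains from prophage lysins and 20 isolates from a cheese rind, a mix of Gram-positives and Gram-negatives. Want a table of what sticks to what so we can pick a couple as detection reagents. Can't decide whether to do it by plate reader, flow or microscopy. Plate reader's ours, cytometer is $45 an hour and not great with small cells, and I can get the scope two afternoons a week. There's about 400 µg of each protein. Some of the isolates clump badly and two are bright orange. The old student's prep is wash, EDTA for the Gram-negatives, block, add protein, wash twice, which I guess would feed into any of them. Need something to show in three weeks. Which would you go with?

I'd use microscopy. Clumps and orange pigment can distort plate readings, and clumps and small cells compromise flow, whereas a fluorescent outline shows binding directly.

With a no-protein control per isolate you have 140 samples, or 160 with GFP alone, which is worth including. On multiwell slides or agarose pads, 40 per afternoon takes two weeks, leaving one for repeats.

Use the existing prep, but screen all 20 isolates without EDTA. It opens the outer membrane by stripping surface material that a domain might bind, so it could hide a useful hit. To see whether that affects your domains, repeat your best candidates on all the Gram-negatives with and without EDTA, recording both results. Labeling only without EDTA counts as binding, while needing it limits their use for detection.

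Use about 2 µg protein in 50 µL cells at OD600 1 for 20 minutes, consuming only 40 µg of each before repeats. Keep exposures fixed and score intact cells as strong, weak or negative against each isolate's controls.

If scope time slips, prescreen on the plate reader and image the hits, clumpers and orange isolates.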